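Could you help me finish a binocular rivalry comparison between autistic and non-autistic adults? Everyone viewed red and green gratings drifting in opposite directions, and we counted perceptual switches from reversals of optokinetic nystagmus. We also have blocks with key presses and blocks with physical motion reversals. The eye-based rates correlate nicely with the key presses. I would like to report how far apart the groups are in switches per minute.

Your raw gap is probably too small. Even with correlations near 0.9, steady false detections can inflate slow switchers' rates while proportional misses deflate fast switchers' rates.

In each group, fit M = hT + f, where M is the eye-based rate, T the reported rate, h the fraction detected and f false detections per minute. Confirm against physical reversals, since noisy presses also flatten slopes. If errors match, divide the gap by h. Otherwise, correct each group using (M − f)/h. Report raw and corrected gaps. Evidence comes from one detector, so validate on held-out observers.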